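Dear colleague,

How would you count a fishing boat's visits to port? You might look for tracked positions inside the harbour, but transmitters sometimes fall silent there. Those visits go uncounted, and analysts must recover them from speeds, gaps and landing receipts. Whenever one kind of evidence is compulsory, real cases that lack it disappear together.

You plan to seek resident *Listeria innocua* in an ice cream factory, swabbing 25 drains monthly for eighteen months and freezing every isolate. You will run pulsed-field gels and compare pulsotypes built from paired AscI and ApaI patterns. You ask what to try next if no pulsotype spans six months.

Before swabbing more drains, look at the isolates that never received a pulsotype. Your ApaI pattern is the harbour position, and a clone without one could visit your swabs every month unrecorded. You would declare the contamination transient, and more sampling would repeat the omission.

In *L. innocua*, even a dominant resident can give good AscI patterns while being untypeable with ApaI. Unlike a port call, the missing pattern needn't be reconstructed, since its absence can itself be recorded. Bring back every acceptable AscI pattern and recluster on those alone. Retest ApaI failures once, using fresh plugs and a control known to cut. Where the control and the plug's AscI digest succeed, make "ApaI non-typeable" part of the pulsotype. Then reapply your six-month threshold, marking any call that rests on one enzyme.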